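A biochemist would naturally assume that if trimming a protein's tail stops it binding a partner in cells, the missing piece supplied the grip. Yet with partners called 14-3-3 proteins, the grip may weaken only moderately. The trim also hinders attachment of a phosphate that binding requires, and two defects look like one enormous one.

Something similar troubles researchers who study helicases, enzymes that remodel RNA. A mutation meant to stop a helicase consuming its fuel, and so freeze it with its partners attached, can also weaken partner binding, possibly by changing its shape. In both cases, the alteration takes away more than its designer intended.

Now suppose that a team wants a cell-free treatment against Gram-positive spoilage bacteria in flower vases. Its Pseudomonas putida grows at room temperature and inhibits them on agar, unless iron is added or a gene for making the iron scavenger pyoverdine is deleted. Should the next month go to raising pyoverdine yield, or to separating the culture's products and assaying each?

The deletion is this team's trimmed tail, and pyoverdine is the intended loss. The counterpart of the missing phosphate, or the helicase's weakened hold, would be another product that disappears too. Here, however, the two effects would belong to different molecules, which chemistry can pull apart. Without that step, the team might optimise a nearly inactive ingredient.

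Disabling pyoverdine production can indeed eliminate a separate antimicrobial activity, perhaps because the two share machinery. This is known from just one strain, but it means that deletion implicates only the pathway. So does iron, which switches the pathway off.

The month should go to separation. Extract cells and supernatant with ethyl acetate, keeping the watery layer where pyoverdine stays. Run reversed-phase chromatography up to 100% acetonitrile and hold it there, since active compounds may emerge only then. Assay every fraction, with the mutant processed alongside. Pyoverdine is worth scaling up only if activity travels with it and the purified compound reproduces the inhibition at concentrations the bacterium actually makes.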